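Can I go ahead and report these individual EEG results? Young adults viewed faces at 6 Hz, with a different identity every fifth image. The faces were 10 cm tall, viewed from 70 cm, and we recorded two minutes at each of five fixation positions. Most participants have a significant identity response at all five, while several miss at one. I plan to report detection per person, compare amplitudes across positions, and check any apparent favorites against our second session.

Yes, go ahead. Such comparisons become unreliable when faces are around 3° tall, because the identity response weakens until only about one adult in seven passes at all five positions with two minutes apiece. Your faces subtend about 8.2°, beyond the roughly 6.7° where detection levels off, so enlarging them should gain little. Occasional misses are normal at your size and do not establish poor discrimination. Report detection, compare baseline-corrected amplitudes within each person, and use the second session to see which preferences hold, as you planned.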